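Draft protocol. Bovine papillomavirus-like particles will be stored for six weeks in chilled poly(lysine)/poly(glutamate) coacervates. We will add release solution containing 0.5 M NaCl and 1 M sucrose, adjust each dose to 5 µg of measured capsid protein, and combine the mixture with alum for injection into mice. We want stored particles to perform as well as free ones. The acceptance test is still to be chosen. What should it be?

Comments. Losses during storage won't cause underdosing, because capsid protein is measured afterward. However, nothing separates the cargo from its packaging. A substance chosen for clinging to a particle may go on clinging, or settle on other surfaces, so the right quantity need not give the right activity.

With a parvovirus, recovery from these polymers followed by injection with alum lowers IgG even though infectivity survives. Epitope masking, competition for alum and effects of the release solution are all unproven possibilities. Your particles are also nonenveloped, so suspect a shortfall that a protein assay would miss. Don't count on poly(lysine) as extra adjuvant, and base acceptance on the antibody response.

1. Compare antibody binding to released and free particles in solution at equal capsid concentration. Weaker binding suggests masking.
2. Pellet the alum from each formulation and calculate adsorption as 1 − (supernatant antigen / total antigen). Include an alum-free blank, since droplets also sediment.
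3. Immunize pilot groups with unheated released or free particles, matching antigen and alum.
4. Accept the method only if the lower confidence bound on the geometric mean titer ratio, released over free, clears a preset margin.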